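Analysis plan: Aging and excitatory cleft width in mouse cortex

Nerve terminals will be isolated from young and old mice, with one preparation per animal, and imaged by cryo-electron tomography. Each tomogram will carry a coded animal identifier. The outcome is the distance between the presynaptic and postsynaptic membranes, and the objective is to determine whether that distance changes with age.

The primary comparison will use terminals with sealed postsynaptic compartments, which are expected to remain near intact spacing (about 32 versus 31 nm). Terminals bearing open patches can reach roughly 40 nm even with well-preserved postsynaptic densities. An unsorted mean approximates 32 + 8f nm, with f denoting the open fraction. Thus, if older tissue tore more readily, a shift from one-quarter to three-quarters open could create a spurious 4 nm age effect.

Both types will be sampled from each animal's low-speed supernatant (800 g, 10 minutes). Before measurement, a blinded analyst will trace each postsynaptic membrane in depth and assign sealed, open or uncertain status. Widths will be taken between facing membrane surfaces and reported by status and animal.

Because the expected widening has narrow support, in rat hippocampus, and may depend on buffer, we will verify the open-minus-sealed difference in every mouse. Sealed widths will be described as native only if they match an intact reference. If both types deviate, we will audit buffers, tissue source and measurement settings.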